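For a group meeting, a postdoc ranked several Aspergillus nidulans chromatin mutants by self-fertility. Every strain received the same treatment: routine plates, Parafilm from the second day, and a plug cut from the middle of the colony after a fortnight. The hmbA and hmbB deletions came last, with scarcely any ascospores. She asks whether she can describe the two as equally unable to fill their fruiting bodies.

She cannot yet, because identical handling can hide different aeration needs. An hmbA deletion needs sealing for normally distributed cleistothecia and stays nearly barren anyway. An hmbB deletion is held back by sealing, and also by ordinary unsealed plates, but can fill some normal-sized bodies on thick agar with an unsealed lid. Its yield may be several hundred times her estimate.

Each mutant should therefore be grown three ways: sealed, unsealed at routine depth, and unsealed with 40–45 mL per 9 cm dish. These preferences are not widely established, so the comparison should decide. Use complete medium, darkness, 37 °C and matching veA backgrounds.

Her central plug should give way to a search of the colony's outer edge, where the rare large hmbB bodies develop. She should count spores in at least ten, one by one, and keep miniatures as a separate category.

Finally, she needs four-week and six-week harvests, since a fortnight precedes most spore accumulation. Viability declines over that wait, so spore number and survival deserve separate rankings.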